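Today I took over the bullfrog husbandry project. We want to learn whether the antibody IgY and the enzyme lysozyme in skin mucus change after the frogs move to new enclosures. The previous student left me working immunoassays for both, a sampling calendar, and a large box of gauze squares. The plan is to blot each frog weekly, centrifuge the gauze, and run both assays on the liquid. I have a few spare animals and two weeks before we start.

Gauze might release one of my proteins and trap the other, and using it every week would only repeat that loss. I should choose a material for each target. I will gently gather mucus without an absorbent, split each sample, and spin equal portions through filters holding gauze, wipe, cotton or nothing. Recovery is 100 times the concentration with absorbent divided by the concentration without it. Each protein gets whichever material recovers it well in both weak and strong samples, even if that means two separate blots per frog.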